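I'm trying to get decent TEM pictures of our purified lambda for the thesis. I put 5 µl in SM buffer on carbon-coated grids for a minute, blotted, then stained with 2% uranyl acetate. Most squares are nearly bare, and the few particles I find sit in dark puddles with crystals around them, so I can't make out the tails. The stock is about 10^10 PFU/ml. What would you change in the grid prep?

Glow discharge the grids first, and add water washes before staining. Bare squares with puddles of stain are typical of hydrophobic carbon, and the crystals are probably dried SM salts or precipitated stain.

1. Glow discharge carbon side up for 30 to 60 seconds at about 15 to 25 mA, and use the grids within half an hour. The sample drop should spread rather than bead.
2. Adsorb 5 µl for 3 to 5 minutes, covered so it doesn't dry.
3. Blot from the edge and touch the grid to two drops of ultrapure water, a few seconds each. Keep this brief, because lambda is unstable without magnesium, and never let the grid dry between steps.
4. Touch it to one drop of 2% uranyl acetate, blot, then stain on a second for 30 seconds. Spin the stain for 5 minutes at full speed or filter it beforehand, and keep it away from phosphate and light.
5. Wick off the stain to leave a thin sheen, then air dry.

Your titre is workable but on the low side. If the stain is now even but particles remain scarce, concentrate to about 10^11 PFU/ml with a 100 kDa centrifugal filter. Exchange into gelatin-free SM at the same time, since gelatin adds background and competes for the carbon.

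In one session, compare washed and unwashed phage grids with a stain-only grid, all glow discharged. Crystals on the stain-only grid mean you need fresh stain, while crystals only on the unwashed one implicate the buffer. If heads look burst, wash with 100 mM ammonium acetate instead of water.

Without a glow discharger, pretreat with 0.01% poly-L-lysine for a minute and rinse. If the stain still behaves badly, try 2% phosphotungstate at pH 7.

At the microscope, look where thick stain fades to thin, which is where tails show best, and image at about 50,000 times with slight underfocus.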